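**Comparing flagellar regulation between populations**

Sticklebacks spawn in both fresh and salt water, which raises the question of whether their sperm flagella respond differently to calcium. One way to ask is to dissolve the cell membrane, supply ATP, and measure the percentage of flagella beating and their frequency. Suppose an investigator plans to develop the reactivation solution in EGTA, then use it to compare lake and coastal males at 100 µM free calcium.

A hasty report could blame calcium alone for an arrest that depends on the ATP dose. In demembranated zebrafish sperm, exceeding 50 µM ATP gives faster but fewer beating flagella in EGTA. Calcium deepens the loss, sometimes to complete stillness at 150–200 µM. Allow for this possibility in sticklebacks by testing one preparation per population at 50 and 200 µM ATP, with 50 µM ADP, in both EGTA and calcium. Run the whole comparison at 50 µM unless 200 µM roughly matches or exceeds its fraction beating in every case.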